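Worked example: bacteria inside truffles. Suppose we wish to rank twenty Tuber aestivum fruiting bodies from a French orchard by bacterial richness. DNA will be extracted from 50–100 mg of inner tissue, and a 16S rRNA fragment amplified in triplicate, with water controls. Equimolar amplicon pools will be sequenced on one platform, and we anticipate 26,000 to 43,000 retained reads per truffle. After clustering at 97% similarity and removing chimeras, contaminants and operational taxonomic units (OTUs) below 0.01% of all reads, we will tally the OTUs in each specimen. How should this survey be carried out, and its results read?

An OTU tally depends both on the bacteria present and on how thoroughly they are sampled, so the first concern is that truffles yielding more reads might appear richer. Here depth varies only about 1.7-fold, and the abundance filter removes the rare tail that is most sensitive to it. Twenty specimens will give roughly 700,000 reads, so an OTU needs about 70 reads overall to be retained.

An OTU just at that threshold and evenly distributed would be expected 2.6 times in the shallowest library and 4.3 times in the deepest, giving detection probabilities of roughly 93% and 99%. More abundant OTUs will almost always be found, and those concentrated in a few truffles will be easy to detect there. Some will be abundant in one specimen and scarce in another, so a small depth effect remains. It could swap close neighbours, but is unlikely to create large differences in richness.

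A second concern is that 50–100 mg represents only a small part of a fruiting body, whose bacteria may be patchy. Taking that amount from homogenised inner tissue, collected at several points, limits this. The peel and any cracks or insect galleries should be avoided, since they would introduce soil organisms.

The survey can therefore proceed as planned. The triplicate reactions should be pooled, contaminants identified from the controls, preferably including an extraction blank, and the same filter applied throughout. Accumulation curves should be close to level, and subsampling to 26,000 reads should leave the ranking largely unchanged. The tallies can then be read as the relative richness of bacterial OTUs above the chosen abundance threshold, with substantial gaps treated as real differences between the sampled tissues and gaps of a few OTUs treated as ties.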